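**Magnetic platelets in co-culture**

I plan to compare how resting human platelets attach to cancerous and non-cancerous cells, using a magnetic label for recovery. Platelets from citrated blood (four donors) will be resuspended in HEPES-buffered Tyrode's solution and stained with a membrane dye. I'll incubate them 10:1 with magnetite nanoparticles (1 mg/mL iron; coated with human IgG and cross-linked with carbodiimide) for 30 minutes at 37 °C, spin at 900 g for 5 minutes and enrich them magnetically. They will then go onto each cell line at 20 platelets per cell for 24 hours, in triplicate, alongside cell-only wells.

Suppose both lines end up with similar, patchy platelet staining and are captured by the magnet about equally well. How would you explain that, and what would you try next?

I first need to ask what these signals report. The magnet responds to iron and the microscope to dye, and neither tells me that an intact, resting platelet has attached.

Could the label activate the platelets? A fairly passive coating such as albumin would worry me less, but cross-linked human IgG on a particle resembles an immune complex. Human platelets carry FcγRIIa, which triggers secretion and integrin activation when clustered. Thirty minutes at 37 °C with abundant multivalent IgG is likely to be a substantial stimulus, and no inhibitor is mentioned. Pelleting then presses the platelets together, and magnetic enrichment favours iron-rich clumps. These would settle on either line and stick through P-selectin and activated integrins, giving patchy staining and masking any preference.

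What would I see with no platelet attachment at all? Free magnetite clusters would survive magnetic enrichment, and over 24 hours both lines could take them up, along with dyed platelet fragments. That could also produce punctate staining and similar capture, particularly since capture saturates once a cell holds enough iron. Cell-only wells would not reveal this.

My likeliest explanation is that the IgG coating activated and aggregated the platelets before co-culture, with uptake of particles and debris adding to the signal. I would not conclude that resting platelets bind both lines equally. I would compare P-selectin, PAC-1 binding, single-platelet counts and agonist responsiveness before and after labelling, with and without FcγRIIa blockade using IV.3 Fab. Protection by blockade would confirm the cause. For the actual comparison, I would omit the magnetite, wash the platelets gently with prostacyclin and apyrase, let them recover, and measure binding after roughly 30 to 60 minutes by CD41 imaging. If magnetic recovery is essential, I would use albumin- or PEG-coated particles, verify that the platelets remain resting, and include particle-only wells.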